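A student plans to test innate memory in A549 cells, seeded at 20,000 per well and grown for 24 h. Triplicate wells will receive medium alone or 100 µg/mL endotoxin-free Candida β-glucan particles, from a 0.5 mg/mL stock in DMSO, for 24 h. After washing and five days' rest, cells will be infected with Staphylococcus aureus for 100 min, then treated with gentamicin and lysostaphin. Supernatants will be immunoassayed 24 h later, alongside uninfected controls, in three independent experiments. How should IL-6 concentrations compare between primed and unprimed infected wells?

The standard β-glucan training protocol was developed on monocytes, which express Dectin-1, barely divide and usually receive glucan in aqueous suspension. A549 cells have little Dectin-1 and divide roughly daily, so any priming could be weaker and diluted during the rest. The particles themselves are unlikely to kill enough cells to dominate the comparison.

The solvent is a much larger problem. Reaching 100 µg/mL from a 500 µg/mL stock is a fivefold dilution, leaving 20% DMSO on the cells for 24 h. Usual working limits are roughly 0.1–0.5%, and 20% should kill or detach nearly the whole culture. Washing will remove those cells and their released contents, and five days is unlikely to let the few survivors catch up. Meanwhile, the medium-only wells will grow to confluence.

Primed infected wells should therefore contain much less IL-6 than unprimed infected wells, possibly near background, because few cells remain to secrete it. This would say nothing about innate memory. The glucan should instead be suspended in PBS or medium, or prepared at 20 mg/mL or more to keep DMSO at or below 0.5%, with a matched vehicle control and viable cell counts before infection.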